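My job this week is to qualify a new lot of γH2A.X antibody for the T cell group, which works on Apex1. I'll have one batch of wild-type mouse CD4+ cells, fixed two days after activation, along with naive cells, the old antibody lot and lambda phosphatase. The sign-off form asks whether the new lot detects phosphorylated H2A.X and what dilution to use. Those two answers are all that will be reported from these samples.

When does this stain mislead? It does so when someone turns brightness into an amount of DNA damage. Apex1-deleted CD4+ cells from mouse lymph nodes can be dimmer than wild-type while carrying far more abasic sites. Labs differ on that result, so anyone making that comparison needs to check the direction and measure the lesions.

My form asks only whether an antibody recognizes a phosphorylated protein. I'm drawing no conclusion about damage, so an ordinary lot test is right. Activated wild-type cells are strongly positive, which makes them convenient material.

1. I'll permeabilize the fixed cells by our standard protocol and divide them into tubes with equal cell numbers.

2. I'll treat one activated aliquot with lambda phosphatase and incubate a second in the same buffer without enzyme. Then I'll wash both well.

3. I'll stain untreated activated and naive cells with a twofold dilution series of the new lot, spanning the supplier's recommendation. Volume, time and temperature will stay constant.

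4. I'll stain the phosphatase pair at the recommended dilution, run the old lot at its usual dilution, and keep an unstained tube.

5. I'll acquire everything in one session at the same settings, gating on intact single cells.

6. For each dilution, I'll calculate the stain index as (activated median − naive median) / (2 × the robust standard deviation of the naive cells). I'll choose the lowest antibody concentration that gives close to the best separation.

7. I'll compare that separation with the old lot's and confirm that phosphatase brings the signal down toward background.

If the new lot separates the populations about as well as the old one and its signal depends on phosphorylation, I'll write down the dilution, sign the form and release it to the group.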